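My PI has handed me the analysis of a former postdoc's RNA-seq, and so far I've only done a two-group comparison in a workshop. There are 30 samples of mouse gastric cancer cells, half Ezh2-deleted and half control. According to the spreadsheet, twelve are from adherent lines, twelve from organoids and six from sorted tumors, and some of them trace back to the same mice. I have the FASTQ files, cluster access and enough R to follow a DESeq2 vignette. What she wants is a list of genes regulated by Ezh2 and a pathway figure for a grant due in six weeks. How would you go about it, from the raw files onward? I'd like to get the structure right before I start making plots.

Start with a sample sheet recording mouse, model, genotype and batch, because mice are your replicates. Check that genotype isn't confounded with batch.

- In week one, run nf-core/rnaseq with STAR and Salmon, then review MultiQC.
- Next, import with tximport, inspect PCA and verify genotypes from coverage over the deleted exons, since total Ezh2 counts can mislead and classic targets like Hox genes may stay silent.
- By week three, run DESeq2 separately for each model, summing technical replicates. Use `~ mouse + genotype` where mice supply both genotypes, and otherwise `~ genotype` with one sample per mouse.
- In week four, run fgsea on Hallmark sets, ranking by Wald statistic.

Responses to Ezh2 loss can differ or even reverse in adherent culture. That may not hold in gastric cells, so compare fold changes between models. Give your PI each model's list at 5% FDR, leading with organoid genes that move the same way in the six tumors, and a dot plot of pathway enrichment across models.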